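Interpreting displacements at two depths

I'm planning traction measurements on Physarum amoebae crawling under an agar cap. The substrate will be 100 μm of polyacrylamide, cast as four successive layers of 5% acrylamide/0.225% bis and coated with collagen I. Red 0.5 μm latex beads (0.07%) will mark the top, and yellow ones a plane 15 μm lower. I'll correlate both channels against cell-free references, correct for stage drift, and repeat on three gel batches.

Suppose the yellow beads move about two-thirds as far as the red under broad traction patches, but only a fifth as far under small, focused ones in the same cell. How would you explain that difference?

I'll begin with what a uniform elastic gel would do. A surface load produces deformation that reaches to a depth comparable to its lateral size. Beneath a broad patch, material 15 μm down is still relatively close to the load and moves largely with the surface. Beneath a small patch, the force has already spread into much more gel by that depth.

I can check the scale by approximating the decay as exp(−2πz/λ), where z is depth and λ is the lateral wavelength of the pattern. At 15 μm, a ratio of two-thirds implies a wavelength of roughly 230 μm, while a fifth implies roughly 60 μm. The patches would be around half those widths or smaller. The exact figures depend on traction direction, Poisson's ratio and the rigid support 100 μm down, but these are sensible scales for Physarum.

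Could the cast layers be slipping, so that the deeper beads get left behind? To explain the fall from two-thirds to a fifth, an interface would have to lose about 70% of the motion it otherwise transmits, specifically beneath focused patches. Fresh monomer soaks into the preceding layer and polymerises through it, which normally interlocks layers well enough to withstand cellular stresses of hundreds of pascals. The identical recipe also makes a large stiffness step unlikely. I would suspect slip if I saw abrupt discontinuities, anomalies tied to particular gel locations or offsets persisting after the cell left, but nothing described calls for it.

I would explain the difference as ordinary elastic attenuation with depth: fine spatial features of the displacement field fade faster than broad ones. Both ratios are compatible with one continuous gel. Propagating the measured red field downward with a finite-thickness elastic model should reproduce the yellow field under both kinds of patch using the same material parameters.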